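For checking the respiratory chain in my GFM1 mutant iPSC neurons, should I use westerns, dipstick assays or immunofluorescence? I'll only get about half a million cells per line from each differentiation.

Use westerns. Half a million neurons should give a few tens of micrograms of protein, enough for at least a couple of lanes, and GFM1 defects usually affect several complexes, which one blot can survey.

Lyse directly in the well in about 40 to 50 µL, load 10 µg, and warm to 37°C instead of boiling, which aggregates hydrophobic subunits. Probe with a human OXPHOS cocktail, expecting MT-CO2 and NDUFB8 to fall while SDHB is relatively spared. Those first two run close together, so use a 12% or gradient gel. Normalise to total protein and a mitochondrial marker such as citrate synthase, and compare three differentiations, ideally against an isogenic control. Practise on spare control neurons first.

Dipsticks are better if you specifically need complex I or IV activity, and they make a good follow-up if the blot is borderline. They need native extract, so freeze part of the harvest before adding any denaturing buffer. If MT-CO2 looks normal, run the complex IV dipstick and blot COX4 separately before calling that complex spared, since one subunit may not reflect the whole enzyme.

Immunofluorescence becomes the first choice if your cultures are mixed or their purity differs between lines, since glia and progenitors can mask a neuronal defect. It's worth seeding a few 96-well wells at about 20,000 cells each anyway, so you can measure MT-CO1 against TOMM20 in MAP2-positive cells without waiting for another differentiation.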